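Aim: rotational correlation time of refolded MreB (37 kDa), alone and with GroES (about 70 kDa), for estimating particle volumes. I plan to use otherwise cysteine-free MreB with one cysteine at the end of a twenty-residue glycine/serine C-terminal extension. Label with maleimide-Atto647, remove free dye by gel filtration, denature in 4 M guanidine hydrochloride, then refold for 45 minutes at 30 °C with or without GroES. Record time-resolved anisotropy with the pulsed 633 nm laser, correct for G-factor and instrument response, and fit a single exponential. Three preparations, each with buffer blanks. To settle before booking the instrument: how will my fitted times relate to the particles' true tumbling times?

Anisotropy reports the dye's rotation, which matches the protein's only if the two are rigidly coupled. Does my labelling site allow that? Twenty glycine/serine residues make a very flexible tether, so the dye can reorient within roughly a nanosecond while the protein barely turns. Whole-particle tumbling should take roughly 15 ns for MreB and 40 ns for a one-to-one GroES complex.

Most polarisation will therefore be lost through local motion, and a single exponential will mainly fit that. A second component would be weak and poorly determined, especially with a fluorescence lifetime of only about 2.4 ns. Any change with GroES could simply reflect contact with the tail or dye. Replicates, blanks and instrument corrections remove none of this.

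For volumes, I need a rigidly attached, longer-lived probe with separate local and global fit components, or translational diffusion by FCS. As planned, my fitted times will be far shorter than the true tumbling times, probably similar with and without GroES, and unusable for estimating volumes.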